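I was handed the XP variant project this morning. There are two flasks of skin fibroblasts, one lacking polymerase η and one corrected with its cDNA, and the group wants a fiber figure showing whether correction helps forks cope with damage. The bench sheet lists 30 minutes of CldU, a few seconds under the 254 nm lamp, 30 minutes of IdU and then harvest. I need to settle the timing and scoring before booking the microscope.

Will the damage be present when IdU goes in? With something like illudin S, which cells must first activate, I would wait about three hours after washout and give up on joined tracks. But this is ultraviolet light, and the photoproducts form while the lamp is on. There is nothing to wait for, so the sheet stands. I'll add IdU immediately after irradiation, measure fibers with adjoining colors and calculate IdU/CldU for each. Then I'll compare those ratios between the two lines, alongside unirradiated dishes that should come out near one.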